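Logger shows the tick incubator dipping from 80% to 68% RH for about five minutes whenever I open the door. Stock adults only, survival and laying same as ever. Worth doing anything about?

No, that's just what an incubator does when you open the door. Ticks gain and lose water over hours to days, so five minutes at 68% is negligible, particularly for adults, which are the stage most resistant to drying. The air inside their vials will also change less than the air around the logger. With a quick return to 80% and normal survival and laying, I'd carry on as you are.

I wouldn't raise the set point to compensate, as that mostly encourages condensation and mould. If the dips trigger an alarm, give it a delay of 20 to 30 minutes so that it only flags a sustained drop.

It would only be worth another look if recovery began taking much longer, or humidity stayed low with the door shut. In that case, check the water supply and door seal first.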